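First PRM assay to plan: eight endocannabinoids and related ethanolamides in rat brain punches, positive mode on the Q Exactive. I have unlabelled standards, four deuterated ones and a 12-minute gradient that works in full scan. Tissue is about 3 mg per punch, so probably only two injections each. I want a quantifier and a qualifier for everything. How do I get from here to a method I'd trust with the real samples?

Develop it on standards and pooled spare brain, keeping your gradient, so each punch needs one injection with one in reserve.

1. Test each protonated standard at NCE 15 to 50 and choose two clean fragments. Ethanolamides usually quantify on m/z 62.060, so fix the first mass at 50. For 2-AG, try 287.237. PRM records the qualifier in the same scan.

2. Schedule one-minute windows, starting at 17,500 resolution, 1.5 m/z isolation, AGC 2e5 and 50 ms maximum injection time. Lengthen fills for weak targets, keeping ten points per peak.

3. Homogenise frozen punches in about 200 µL cold acetonitrile containing the deuterated standards, assigning the closest analogue to unmatched analytes. Spin, dry and reconstitute in 30 µL, injecting 5 µL. Add solid-phase cleanup only if suppression is severe.

4. Prepare seven or eight calibration levels, with 2-AG's range roughly a thousand times anandamide's. Since 2-AG isomerises to 1-AG, work cold and sum both peaks.

5. Validate on 3 mg equivalents over three days, checking recovery, matrix effects, carryover and autosampler stability. Aim for bias and CV within 15% (20% at the quantification limit), and ion ratios within 30% of standards.

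6. Randomise the samples, with a pooled QC every ten injections and extraction blanks, since labware can contribute PEA.

Keep the time from death to freezing short and consistent, because these lipids rise post mortem.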